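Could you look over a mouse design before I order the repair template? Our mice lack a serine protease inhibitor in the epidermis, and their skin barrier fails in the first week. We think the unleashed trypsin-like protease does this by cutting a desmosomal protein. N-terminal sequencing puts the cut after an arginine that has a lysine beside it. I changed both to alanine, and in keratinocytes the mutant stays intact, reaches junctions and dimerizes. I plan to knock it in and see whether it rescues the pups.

A failed rescue with this allele could wrongly clear your substrate, because the double change may itself cripple the protein and break the barrier. Your keratinocyte results cannot exclude that.

1. Change only the mapped P1 arginine, just before the cut, to glutamine, which drops the charge but keeps similar bulk. Alter the lysine only if substantial cutting persists.
2. Check this in skin. On one blot, take r as cleaved over intact protein. Suppression is (r_disease − r_knockin) / (r_disease − r_healthy), using knock-ins that lack the inhibitor.
3. Compare otherwise normal homozygotes with wild-type, substrate-null and protease-null mice for survival, histology and water loss. This step decides whether the allele is usable. Resembling the substrate null disqualifies it, whereas resembling the protease null suggests that normal cleavage is needed.
4. Score rescue before the allele's own defects emerge.

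The preference for one glutamine rests on evidence from a single protein, and your mutant may still be partly defective, so do not skip the third step.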